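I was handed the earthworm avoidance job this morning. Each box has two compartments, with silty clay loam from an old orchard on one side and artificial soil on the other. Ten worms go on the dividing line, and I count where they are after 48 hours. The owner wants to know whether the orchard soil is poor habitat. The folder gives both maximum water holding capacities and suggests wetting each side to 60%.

Worms also flee dryness, so I need equal matric potential across the divide. Artificial soil is fine at 40–60%, but the orchard soil's narrow pores could put it near −1,600 hPa, creating avoidance by themselves.

I'll measure both retention curves, take the artificial soil's potential at 55% (roughly −40 hPa, pF 1.6), and water the orchard soil to match, accepting 65–80% of capacity. That value has only modest support, from reproduction testing, so I'll check with tensiometers in a spare box and try a clean soil of similar texture too.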